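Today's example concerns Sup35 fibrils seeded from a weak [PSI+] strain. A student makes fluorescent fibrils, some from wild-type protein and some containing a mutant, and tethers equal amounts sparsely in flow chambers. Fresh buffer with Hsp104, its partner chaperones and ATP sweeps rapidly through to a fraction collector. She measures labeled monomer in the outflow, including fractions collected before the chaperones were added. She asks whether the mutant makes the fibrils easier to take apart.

We usually look for a rise in soluble protein, and that can fail when aggregates recapture monomer. In cells with weak [PSI+], stopping translation makes the soluble pool fall, so extra release may only flatten the decline.

But notice her flowing buffer. It brings no Sup35 in and carries released monomer away before fibril ends can catch it. There is no falling pool to correct for. She can read the rise directly: subtract the background before chaperone addition, sum the monomer collected, and compare replicate chambers. More monomer from the mutant fibrils means more disassembly.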